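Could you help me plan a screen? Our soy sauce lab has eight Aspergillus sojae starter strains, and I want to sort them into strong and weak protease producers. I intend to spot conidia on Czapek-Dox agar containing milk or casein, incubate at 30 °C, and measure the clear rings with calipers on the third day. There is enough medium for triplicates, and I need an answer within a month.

Allow an extra week for a cold hold. The close relative A. oryzae grows over its protease halo at 30 °C, so a reading straight from the incubator can underrate or miss a producer. Refrigeration is a workable remedy in that species. It isn't established for other fungi, so build a check into your first run.

1. Make Czapek-Dox agar with 1% skim milk replacing sodium nitrate. A weak A. oryzae producer can clear this medium while leaving no halo on casein or on milk with 0.6% sodium nitrate.
2. Spot 1,000 conidia per strain in triplicate. Include a known producer and uninoculated plates.
3. Grow for 3 days at 30 °C, measuring colony and clearing diameters on days 2 and 3.
4. Mark the colony edges and move the plates to 4 °C for 7 days.
5. Measure both diameters again, directly on the milk plates, and look for growth beyond your marks.
6. Assay culture supernatants to confirm any negative or difference that would change your choice of starter.

The cold probably stops the colony while secreted enzyme goes on diffusing and digesting. That explanation is untested, and your readings will show only whether the hold helps. Enzyme might also be released during the hold, so don't treat the final halo as three days' production. Aim for broad classes: the schedule separates related A. oryzae strains that differ severalfold, but finer resolution is unproven, as is any advantage over earlier scoring or another hold time.

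Let the first run set your procedure. If colonies keep spreading in the cold or the known producer fails to clear, switch to supernatants. If every strain clears well beyond its edge at 30 °C, you can compare them on that day. If even one becomes readable only after refrigeration, give all eight the same fixed hold.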